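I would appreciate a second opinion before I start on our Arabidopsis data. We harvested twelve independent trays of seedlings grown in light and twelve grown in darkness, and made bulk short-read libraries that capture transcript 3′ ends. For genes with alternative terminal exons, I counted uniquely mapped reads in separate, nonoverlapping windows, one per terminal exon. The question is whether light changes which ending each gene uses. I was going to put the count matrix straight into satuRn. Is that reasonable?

Yes, go ahead with the matrix you have.

The input needs more thought when a quantifier distributes reads among overlapping isoforms. Uncertainty in that distribution inflates the variance, and dividing each transcript's counts by an overdispersion estimated from resamples improves tests in edgeR, limma and DEXSeq. Even then, satuRn should get raw estimates, because division spoils its ranking, and DRIMSeq gains little. Your reads map uniquely to windows that do not overlap. No read is shared, so there is no such divisor to apply for any package.

Replication is the other reason I might steer someone away from satuRn. With three to five samples per group it finds little, and edgeR's rewritten diffSplice is far more powerful. It does better from about ten, so your twelve trays make it a reasonable choice.

Here is how I would proceed.

1. Label each window with its gene, and each library with its light treatment.
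2. Remove weakly covered windows with filterByExpr, and retain genes with at least two windows left, since a proportion needs an alternative.
3. Put the raw counts and both annotation tables into a SummarizedExperiment.
4. Fit the treatment model with fitDTU, which treats each window as a quasi-binomial share of its gene's total.
5. Test light against darkness with testDTU, and select windows using the FDR derived from the empirical P-values.
6. Plot the proportions tray by tray for the leading genes, to see that no single tray drives a result.

Comparisons of these packages have come out differently in different labs, and my guidance comes from transcript-level simulations. Look at satuRn's diagnostic plots to see whether its empirical null fits your data. If you want a cross-check, run glmQLFit and diffSplice on the same undivided counts and compare the leading genes.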